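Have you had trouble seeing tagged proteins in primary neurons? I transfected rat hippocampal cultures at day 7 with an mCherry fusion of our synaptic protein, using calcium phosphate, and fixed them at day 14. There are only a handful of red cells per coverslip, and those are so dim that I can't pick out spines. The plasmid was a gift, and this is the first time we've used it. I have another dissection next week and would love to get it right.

A handful of cells is common with calcium phosphate, but uniform dimness makes me suspect the construct. CMV expression often weakens in neurons, or the fusion may be unstable or incorrect.

Before the dissection, sequence the whole plasmid and test it in HEK293 cells. If it uses CMV, consider CAG or synapsin. Also stain your existing coverslips with anti-RFP, which may rescue them.

Next week, cotransfect a GFP fill, since synaptic fusions rarely outline spines well, and fix at days 10 and 14. Bright green with dim red implicates the construct. If red fades between those dates, transfect around day 11. If both colors are poor, use endotoxin-free DNA and fresh HBS, testing pH 7.05 to 7.15 for a fine precipitate.

Lipofectamine 2000 is the easiest fallback, or lentivirus if you need many cells.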